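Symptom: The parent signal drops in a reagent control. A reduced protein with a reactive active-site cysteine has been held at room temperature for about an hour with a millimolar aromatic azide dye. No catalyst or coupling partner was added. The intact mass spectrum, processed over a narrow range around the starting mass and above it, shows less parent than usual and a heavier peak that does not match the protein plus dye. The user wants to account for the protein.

Aryl and heteroaryl azides can react directly with a reactive thiol, losing nitrogen as they form a sulfenamide. Leaving out copper and alkyne therefore does not guarantee unmodified protein.

Remedy: Subtract 28.01 Da from the average mass of the azide, add the result to the reduced protein mass, and compare this with the heavier peak. Next, reprocess with the lower limit well below the parent. A second species may lie at −32.06 Da, corresponding to loss of sulfur. Measure it carefully, since dehydroalanine lies at −34.08 Da. Do not assume that the parent is the main component.

Confirmation: Both new peaks should be missing when you substitute vehicle for dye or cap the thiol beforehand. Also try milder ionization. A shift in intensity from the lighter species to the adduct suggests breakdown in the instrument, meaning that the adduct alone undercounts modified protein.

Limits: Support comes from one unusually reactive cysteine and one azide. It does not establish this behavior for alkyl azides, ordinary cysteines or micromolar labeling. Follow your own reaction over time.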